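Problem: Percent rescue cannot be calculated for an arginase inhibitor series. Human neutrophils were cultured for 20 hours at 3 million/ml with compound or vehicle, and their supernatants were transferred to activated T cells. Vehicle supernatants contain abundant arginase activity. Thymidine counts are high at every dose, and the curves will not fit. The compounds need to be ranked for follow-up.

Lengthen conditioning, because there is probably no suppression to rescue yet. Neutrophils release a small stimulant within minutes, but arginase takes roughly 48 to 72 hours to outweigh it, even when assayed activity is high. Compare 24, 48 and 72 hour harvests, with and without 1 mM nor-NOHA throughout, since these timings rest on limited evidence. Choose one where vehicle supernatant is arginine-depleted and proliferation falls well below the activated medium control. Rank compounds there, defining full rescue by the nor-NOHA arm, which may exceed that control severalfold.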